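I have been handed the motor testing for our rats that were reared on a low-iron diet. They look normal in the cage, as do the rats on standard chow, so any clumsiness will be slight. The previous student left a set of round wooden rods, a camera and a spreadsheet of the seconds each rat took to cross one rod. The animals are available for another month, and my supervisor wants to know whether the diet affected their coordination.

The spreadsheet can only tell me whether speed differed. An unsteady animal might drop onto its belly and haul itself over in a normal time. Gripping the rod could also leave it fewer chances to slip, though that is an inference. Above all, I need to know how each rat gets across.

First I will pilot about four rat-sized diameters with controls, spanning easy to difficult. A deficit might show only on the middle rods or only on the thinnest. After two training days, I will film three trials per rod, widest first, with belly and hindlimbs in view.

Then I will label every trial, blind to diet, using rules written beforehand. Walking means belly clear and paws stepping on top. Crawling means dragging the belly or clasping the sides. Falls, jumps and slips needing rescue are failures.

Walking success, a main outcome, is walked trials divided by all attempts, failures included. The rat is my unit, so I will mark whether each walked most trials and compare diets by Fisher's exact test at each diameter. Four rods make the threshold 0.05/4 = 0.0125.

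I will report times and hindlimb slips over a fixed central 70 cm by style. Keeping only walks could discard the worst-affected rats.

If crawling is more common, I must check body weight and wire-hanging strength, then seek confirmation on a horizontal ladder. There I will examine short steps, interlimb coordination and irregularity, since times and missteps can look normal. Irregularity is CV2, the mean of 2|b − a|/(a + b) for consecutive step times a and b.

The evidence for masking comes from one mouse line, and labs disagree, so I will compare crawled and walked times on the same rod in our rats. I will write "no impairment detected" only if style, failures, slips and times are all similar on challenging rods.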